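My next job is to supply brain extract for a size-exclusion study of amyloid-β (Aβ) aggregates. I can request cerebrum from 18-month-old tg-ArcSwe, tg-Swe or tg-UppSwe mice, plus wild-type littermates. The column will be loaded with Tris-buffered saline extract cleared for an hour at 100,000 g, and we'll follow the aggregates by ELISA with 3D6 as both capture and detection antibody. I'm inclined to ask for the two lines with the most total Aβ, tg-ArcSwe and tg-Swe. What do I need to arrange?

First I should think about whether total Aβ is a fair guide. It fails for these lines at this age when the working material is a 16,000 g supernatant. There, tg-UppSwe gives the strongest 3D6-3D6 signal despite having much less total Aβ than the other two.

Our column, though, gets only what stays soluble at 100,000 g. That spin removes much of the tg-UppSwe signal and leaves it last of the three. Our age, buffer and antibody pair also match the conditions under which that ranking holds. My first inclination is right, and the preparation can be routine.

1. I'll request several cerebra each from tg-ArcSwe and tg-Swe, with wild-type tissue to show the assay background.
2. I'll weigh each one and bead-homogenise it at 1:5 tissue to Tris-buffered saline, keeping everything cold. A fixed ratio lets me compare yields between brains.
3. I'll spin for one hour at 16,000 g and 4 °C and collect the supernatant.
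4. I'll respin that for one hour at 100,000 g, also cold, and draw off the liquid without touching the pellet. This is the material for the column.
5. I'll run dilution series of the final extracts in the 3D6-3D6 ELISA, with wild-type extract as the blank, and use readings within the assay's working range. If the two lines differ by no more than the animals within a line do, I'll call it a tie and use whichever is easier to get.
6. I'll put the buffer and both spins on the tubes and in the methods, since “soluble” alone wouldn't tell anyone which fraction we used.

Nothing here calls for spending tg-UppSwe brains on a comparison of spins. I'm requesting tg-ArcSwe and tg-Swe.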